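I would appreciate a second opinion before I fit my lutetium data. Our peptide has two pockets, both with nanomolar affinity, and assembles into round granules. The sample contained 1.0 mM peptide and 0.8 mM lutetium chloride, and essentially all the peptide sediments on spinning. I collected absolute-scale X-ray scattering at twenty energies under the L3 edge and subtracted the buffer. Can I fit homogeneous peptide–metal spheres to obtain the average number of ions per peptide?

Yes, that model suits your sample. It overcounts when excess lanthanide salt accumulates inside aggregates and gets credited to the peptide, which calls for a separate salt phase. You supplied 0.8 mM metal to 2 mM of tight pockets, so virtually every ion is bound and there is no surplus to accumulate.

Begin by resolving I = I_S + 2f′I_C + (f′² + f″²)I_R at every q, making sure that I_R ≥ I_C²/I_S. Describe the granules as hydrated peptide·Luₓ with lognormal radii. The complex has number density n = φdN_A/M, from its volume fraction, mass density and formula mass. With Z electrons per complex, use Δρ = nZ − φ(0.334 e/Å³) and n_Lu = xn.

Next, fit the three curves together as Δρ²P, Δρn_LuP and n_Lu²P, where P = rₑ²N⟨V²F²⟩ carries the particle concentration, size and shape. Keep the density realistic and see how much x moves with it.

Finally, check the mass balance. With all the peptide aggregated, x should be near 0.8 and cannot truly exceed it. Report it as the average occupancy.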